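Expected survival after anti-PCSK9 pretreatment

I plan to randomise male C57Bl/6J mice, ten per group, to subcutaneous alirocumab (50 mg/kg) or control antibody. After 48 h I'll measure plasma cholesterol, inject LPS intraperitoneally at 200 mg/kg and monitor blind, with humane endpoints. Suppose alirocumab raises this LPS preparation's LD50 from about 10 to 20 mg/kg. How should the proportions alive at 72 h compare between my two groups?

If I imagine this ending with no survival difference, despite lowered cholesterol and sound blinding, I would look first at the challenge dose. Cholesterol tells me that the antibody engaged its target, but nothing about whether the challenge left room for rescue.

At 200 mg/kg, controls receive twenty times their LD50, and treated mice still receive ten times theirs. Could a shallow dose-response curve save some? For even one treated mouse in ten to survive, the odds of death could rise only ninefold over that tenfold dose increase. LPS lethality in inbred mice is usually much steeper, often going from few deaths to nearly all within a severalfold range. Alirocumab might delay the endpoints slightly, but I wouldn't expect that to show at 72 hours.

I therefore expect about zero of ten alive in both groups, with most reaching humane endpoints within the first day or two, even though the protection is real. I wouldn't run this dose. I would confirm the lot's lethality in a small pilot, then challenge at about 14 to 15 mg/kg, between the two LD50s, where most treated mice should survive and most controls should not, and size the groups from the pilot's slope.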